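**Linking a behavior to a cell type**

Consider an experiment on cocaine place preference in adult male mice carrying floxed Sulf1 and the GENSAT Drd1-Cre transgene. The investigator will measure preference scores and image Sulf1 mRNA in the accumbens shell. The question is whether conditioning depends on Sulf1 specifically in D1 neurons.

This cross leaves most shell D2 neurons, as well as most D1 neurons, below threshold for Sulf1 mRNA. Confirming the D1 loss therefore says nothing about selectivity. Developmental Cre activity and downregulation of an intact gene are both unproven explanations.

Label the deleted exons, Drd1 and Drd2 together in three mice of each genotype: conditional, Cre-negative and germline-null. Count both populations blind, with thresholds drawn from the latter two groups. Selectivity requires null-like D1 signal and control-like D2 signal. When both fall, report the behavior without attributing it solely to D1 neurons.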